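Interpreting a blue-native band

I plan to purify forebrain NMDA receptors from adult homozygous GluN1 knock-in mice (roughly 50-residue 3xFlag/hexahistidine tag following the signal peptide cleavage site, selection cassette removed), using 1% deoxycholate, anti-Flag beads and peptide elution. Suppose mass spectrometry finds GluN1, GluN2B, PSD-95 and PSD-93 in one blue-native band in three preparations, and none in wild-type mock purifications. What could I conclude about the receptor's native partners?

The first consideration is whether tagged receptors represent normal ones, since every GluN1 subunit in a homozygote carries the insertion. To mislead here, the tag would have to create associations that otherwise do not occur. It sits at the extracellular amino terminus, whereas PSD-95 and PSD-93 bind the cytoplasmic tails of GluN2 subunits. Expression remains under the endogenous promoter with the cassette removed, and survival to adulthood excludes a gross loss of function because GluN1-null mice die at birth. Subtle changes in gating or abundance are possible, but are unlikely to manufacture these partners.

Association could also arise by accident during purification. The blank wild-type preparations argue strongly against binding to beads or antibody, and peptide elution followed by native electrophoresis adds further selectivity. Binding after lysis is not strictly excluded, but dilution into 1% deoxycholate is more likely to strip partners away than to build a reproducible, discrete assembly, especially among proteins already concentrated together at synapses.

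The remaining limit is that one band can contain several assemblies of similar mobility. Receptors carrying PSD-95 could migrate alongside others carrying PSD-93, and mass spectrometry would pool them. This leaves each protein's association with GluN1 intact, but limits statements about individual particles.

The result would therefore support the conclusion that GluN2B, PSD-95 and PSD-93 are specific components of native, deoxycholate-stable GluN1 complexes from adult forebrain. It would not by itself establish direct binding, stoichiometry, a complete list of partners or the presence of all four in one particle. If that last claim matters, sequential immunocapture or antibody-induced band shifts would test it.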